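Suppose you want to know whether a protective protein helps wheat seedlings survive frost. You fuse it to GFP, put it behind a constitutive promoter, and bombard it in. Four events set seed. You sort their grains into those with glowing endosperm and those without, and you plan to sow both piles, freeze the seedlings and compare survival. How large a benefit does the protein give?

Before you freeze anything, ask which seedlings actually make the protein. You sorted on endosperm, and an embryo can inherit the same insert yet keep it silent. As a loose guide, expect a tenth of your bright pile to come up dark, which dilutes any benefit. In an unlucky event they will all be dark, and you could dismiss a protein that works. Neither your constitutive promoter nor a beautiful 3:1 ratio protects you.

Rates may vary with construct and cultivar, so measure them, one event at a time. Cut grains from both piles, score the endosperm, germinate the embryo halves and score again. Call the number bright in both tissues a, and the number bright only in endosperm b. Then a/(a+b) tells you how much of the bright pile is useful. Keep several events where it is high.

Now assign your groups by seedling fluorescence, and run PCR on the dark plants so that silent carriers stay out of your transgene-free controls. Then you can compare survival within each event.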